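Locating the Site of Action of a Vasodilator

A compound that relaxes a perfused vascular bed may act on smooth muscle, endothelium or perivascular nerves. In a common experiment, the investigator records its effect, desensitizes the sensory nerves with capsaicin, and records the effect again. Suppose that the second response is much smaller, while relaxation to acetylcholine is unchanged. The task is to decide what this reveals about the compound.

These observations cannot distinguish sensory nerves from endothelial nitric oxide (NO). Capsaicin liberates calcitonin gene-related peptide (CGRP), which can nearly extinguish stimulated NO synthesis within an hour. Acetylcholine remains effective because prostanoids replace NO and endothelium-derived hyperpolarization continues.

The NO component therefore needs its own assay. Treat companion beds with 10 µM indomethacin for 15 minutes and maintain it, contract them with 70 mM KCl substituted for sodium, and apply 100 nM acetylcholine for one minute. Potassium alone leaves the prostanoid compensation intact. Test before capsaicin and at the compound's dosing time, with vehicle controls. A weakened response despite normal relaxation to an NO donor indicates an endothelial deficit.

Next, compare the compound after capsaicin and vehicle at matched phenylephrine tone, with indomethacin and 100 µM nitro-L-arginine (at least 45 minutes) present. A surviving difference supports neural involvement. Its disappearance fits either NO loss or nerves and NO acting in series. Corroborate with a CGRP antagonist or denervation.

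The evidence comes from one laboratory's male rat mesenteries, so other preparations require their own checks.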